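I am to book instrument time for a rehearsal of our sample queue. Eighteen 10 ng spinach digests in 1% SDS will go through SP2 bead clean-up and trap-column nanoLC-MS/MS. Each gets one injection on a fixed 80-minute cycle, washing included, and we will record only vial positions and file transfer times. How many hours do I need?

I notice a scarce analyte heading for a sensitive detector with plenty of something else. Whatever survives purification can depress the response, so that things present seem absent. Here that would probably be leftover SDS. SP2 copes with 5% at 250 ng, but at 10 ng, 1% costs about three quarters of identifications. For a protein survey, I would omit it and add 0.01–0.1% mixed-length polyethylene glycol before the beads.

To upset my booking, though, missing peptides would have to lengthen a run or force a repeat. The cycle is fixed, each vial runs once, and nobody is counting peptides. Poor spectra take the same 80 minutes. I'll leave the preparation alone and book 24 hours.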